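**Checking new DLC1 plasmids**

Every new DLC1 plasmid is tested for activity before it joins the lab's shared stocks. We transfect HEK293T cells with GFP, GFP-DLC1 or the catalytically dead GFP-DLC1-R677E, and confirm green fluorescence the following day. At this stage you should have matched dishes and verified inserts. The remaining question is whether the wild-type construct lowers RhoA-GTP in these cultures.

The standard test is a rhotekin pull-down, whose weakness is that it averages over the whole cell. In primary endothelium, DLC1 can inhibit Rho at the basal membrane without changing that average, and imaging of the basal plane is needed. These dishes contain HEK293T cells, where DLC1 inhibition does show in the total, so use the pull-down.

1. Lyse matched dishes quickly on ice, because Rho continues to hydrolyze GTP after lysis.
2. Clear the lysates, equalize protein and save an input sample, so that the lanes can be compared.
3. Incubate with rhotekin beads, wash and elute, to recover the GTP-bound fraction.
4. Blot eluates and inputs for RhoA, and divide bound by total signal, because constructs can alter RhoA abundance.
5. Compare wild type with both controls, since R677E can act as a dominant negative.
6. Repeat with three independent transfections to allow for variation between dishes.

Accept the plasmid if wild type consistently lowers the ratio. This establishes its activity, but does not validate the assay for endothelial work.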